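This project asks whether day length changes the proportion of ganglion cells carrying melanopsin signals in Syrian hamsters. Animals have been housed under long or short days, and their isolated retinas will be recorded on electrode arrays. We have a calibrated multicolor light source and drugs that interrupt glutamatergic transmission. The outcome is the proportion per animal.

We will count units passing either of two tests, because these detect largely different cells and blockade alone may miss most. Before drugs, we will interleave 10 s melanopsin-high and melanopsin-low steps, both rod-saturating and matched for hamster cone excitation. Passing requires greater late or post-step firing to the high spectrum (p < 0.0025) without a comparable onset increase. Under subsequent blockade, passing requires blue-step firing above baseline at the same threshold. Since labs report mixed outcomes and this approach comes from mice, check onset matching and repeatability in pilot hamster retinas.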